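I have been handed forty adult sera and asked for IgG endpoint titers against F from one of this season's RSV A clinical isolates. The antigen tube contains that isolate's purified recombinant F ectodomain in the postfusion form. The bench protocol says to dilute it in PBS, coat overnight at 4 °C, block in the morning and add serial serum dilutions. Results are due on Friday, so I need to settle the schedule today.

Does the night in the fridge matter? It would if I needed prefusion F on unfixed virions from a clinical isolate. Many such isolates are less stable in the cold and can lose prefusion signal with total F unchanged, so I would coat those briefly at 20 °C. My antigen, however, is purified protein already in the very stable postfusion form. It has no prefusion conformation or infectivity to lose. I will coat at 4 °C tonight as written and run the sera tomorrow with the usual blanks and reference serum.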